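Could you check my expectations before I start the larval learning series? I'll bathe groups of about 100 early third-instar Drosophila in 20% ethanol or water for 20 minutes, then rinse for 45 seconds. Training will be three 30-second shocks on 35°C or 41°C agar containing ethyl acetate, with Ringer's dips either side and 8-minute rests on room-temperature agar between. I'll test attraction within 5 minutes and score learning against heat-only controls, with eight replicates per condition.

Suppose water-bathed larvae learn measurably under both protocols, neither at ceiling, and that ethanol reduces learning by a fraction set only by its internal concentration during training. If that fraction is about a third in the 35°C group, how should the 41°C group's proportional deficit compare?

I need to follow the ethanol, since only its internal concentration sets the deficit. Both groups absorb it from the same bath, and the same rinse removes the surface film and a little of the internal dose. They therefore start training alike. After that, ethanol can leach into the Ringer's and agar, evaporate, or be oxidised to acetaldehyde and acetate. These losses could be substantial, but the dips and rests are identical, so only the shocks can separate the groups.

Could the hotter agar drive off enough extra ethanol to matter? Larvae warm within seconds, and six more degrees might raise diffusion and metabolism by roughly 1.3 to 2 times. However, the shocks occupy only 90 seconds of about 18 minutes, and the first two pairings precede some of that heating. If I assume a rough half-life of 10 to 20 minutes, the concentration averaged over the pairings differs by only a few percent. Halving it would take a many-fold jump in permeability, which I wouldn't expect from brief shocks that leave larvae able to crawl and learn.

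I also wonder whether stronger punishment could hide the deficit in the final score. It could at ceiling, but you have excluded that, and dividing by each temperature's own water-bathed learning score removes the difference in baseline. Heat-only controls matched for bath and temperature account for changes in crawling or attraction.

I would expect the 41°C group to lose about a third as well. If that protocol teaches more strongly, its absolute deficit will be larger, but the proportion should be essentially the same.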